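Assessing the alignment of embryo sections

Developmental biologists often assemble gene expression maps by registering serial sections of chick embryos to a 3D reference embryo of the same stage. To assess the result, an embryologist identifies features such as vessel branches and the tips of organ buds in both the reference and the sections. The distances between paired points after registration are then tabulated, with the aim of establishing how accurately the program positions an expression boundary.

These distances measure the observer as well as the program, and the observer's share can be several times greater. Repeated marking reveals scatter but leaves consistent mistakes hidden. Separating the two requires a series with a known mapping.

Reslice the reference at a realistic angle and spacing. Apply random rotations, shifts and warps taken from real registrations, vary the contrast, and keep every transform. Register the series with unchanged settings, and have the embryologist locate about 20 reference landmarks in the unregistered slices, working blind and choosing the sections.

Let G and T be the true and estimated mappings to the reference, a the landmark, s its true section position, and h the observer's mark. Observer error is |G(h) − a|, algorithm error is |T(s) − G(s)|, and combined error is |T(h) − a|. Report all three beside the real embryos' distances, which are combined errors.

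Real distances close to observer error suggest that the assessment can resolve nothing smaller. The balance must be measured in each laboratory, and simulated algorithm error is optimistic because the slices are undamaged copies of the reference anatomy.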